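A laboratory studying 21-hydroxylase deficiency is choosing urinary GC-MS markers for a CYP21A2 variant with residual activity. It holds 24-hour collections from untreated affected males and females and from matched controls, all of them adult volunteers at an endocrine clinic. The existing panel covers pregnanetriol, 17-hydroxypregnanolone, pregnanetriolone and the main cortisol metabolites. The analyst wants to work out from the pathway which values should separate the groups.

A urinary marker follows from which precursor accumulates and how the body disposes of it.

In adult mice, the adrenals lack CYP17A1, so progesterone accumulates and undergoes extensive hydroxylation. Human predictions then miss the marker for both sexes, tetrahydroprogesterone with three extra hydroxyls, while tetrahydrocorticosterone is informative only in females. These samples, however, come from people. Their adrenals express CYP17A1, and the conventional derivation holds.

1. CYP17A1 supplies 17-hydroxyprogesterone, which 21-hydroxylase normally converts toward cortisol. A partial block therefore raises 17-hydroxyprogesterone.
2. Reduction of this precursor yields 17-hydroxypregnanolone and pregnanetriol, so both increase in urine.
3. Some precursor is instead 11-hydroxylated to 21-deoxycortisol, which is excreted as pregnanetriolone.
4. Cortisol production is low relative to precursor supply, so dividing precursor metabolites by cortisol metabolites reflects the block.

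The analyst should run the existing panel. Report the three precursor metabolites, and divide each by the sum of tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol. Compare the results with the controls and with reference intervals for age and sex. No search for the mouse metabolite is needed.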